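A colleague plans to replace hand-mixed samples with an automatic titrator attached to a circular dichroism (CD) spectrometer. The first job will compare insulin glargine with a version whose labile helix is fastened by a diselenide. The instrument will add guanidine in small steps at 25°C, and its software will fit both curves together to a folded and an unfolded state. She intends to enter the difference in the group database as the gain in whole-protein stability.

The titrator should give well-sampled curves, but it still measures helix content and the software still assumes two states. For this bridge in glargine, such a fit corresponds to roughly fivefold slower core exchange, whereas the most protected amide exchanges almost as fast as before. The helix may unfold separately and inflate the fitted gain. It is also conceivable that the gain is real and partial openings keep exchange from registering it. The essential revision is to add a matched exchange measurement.

1. Establish the NMR conditions first. Start with each protein at 60 μM in D2O containing 10 mM deuterated acetic acid, pH 3.0, at 25°C. Glargine is largely dimeric in this solution. Should dimers and broad lines obscure the amides, change to 10% deuterated acetic acid, pH 2.1, accepting that local protection differences may be masked.
2. Acquire a TOCSY time series for each protein and extract rates, k, for the most protected amides.
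3. Run the titrator with matching buffer, pH and temperature, keeping dimers to a minimum. Obtain ΔΔG as variant minus parent.
4. Compare k(parent)/k(variant) with exp(ΔΔG/RT). Agreement within error lets the CD value stand. A large shortfall establishes a conflict without explaining it.
5. If a conflict appears and one value is indispensable, repeat exchange at guanidine concentrations up to the onset of unfolding. Track dimers and verify EX2 behavior, meaning that rates reflect opening equilibria. Prefer CD if the protection ratio rises toward its prediction. Prefer exchange only if the ratio remains near one as unfolding starts.

Go ahead with the titrator, but give the database two fields, one for the CD estimate and one for RT ln[k(parent)/k(variant)]. Fill in both, and leave whole-protein stability blank until any conflict is settled.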